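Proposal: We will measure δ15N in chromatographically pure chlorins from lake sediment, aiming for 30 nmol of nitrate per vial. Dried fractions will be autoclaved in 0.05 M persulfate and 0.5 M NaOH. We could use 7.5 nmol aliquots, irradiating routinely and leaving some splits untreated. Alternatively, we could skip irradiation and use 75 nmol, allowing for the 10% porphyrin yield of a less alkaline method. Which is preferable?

Review: Stray sedimentary nitrogen would ordinarily concern me, but your fractions are purified.

The second option treats a recovery as a constant that survives a change of reagent. Correction factors transferred that way can correct for losses that no longer occur. You might spend ten times the necessary pigment and produce up to 300 nmol of nitrate.

Take the first option. Your reagent releases nearly all the nitrogen of dried vanadyl octaethylporphine as nitrate without UV, and the low yield you cite probably owes more to scant hydroxide than to pigment solubility. That is grounds for suspecting high yields from your chlorins, although it has not been established for natural extracts.

Keep the 7.5 nmol aliquots, and give them six hours of UV in dichloromethane before drying. Digest the untreated splits with the same reagent, carrying blanks through both routes. Abandon irradiation only if blank-corrected yields and δ15N agree.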